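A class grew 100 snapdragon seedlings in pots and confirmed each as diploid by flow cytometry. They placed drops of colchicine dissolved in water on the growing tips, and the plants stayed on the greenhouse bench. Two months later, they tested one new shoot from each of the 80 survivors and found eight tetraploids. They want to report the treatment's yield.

Question 1. What could a hasty yield figure get wrong in doubling experiments?

It could credit the drug with polyploids that arise when explants are shaken in liquid with solvent. Low yields from that procedure need a solvent-only control screened for ploidy.

Question 2. Does that concern apply here?

No. These verified diploids remained intact in pots and received aqueous drops, without shaken culture or organic solvent.

Question 3. What should the class report?

They should give the ordinary colchicine yield: 8/100, or 8%, per treated seedling, and 8/80, or 10%, per survivor.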